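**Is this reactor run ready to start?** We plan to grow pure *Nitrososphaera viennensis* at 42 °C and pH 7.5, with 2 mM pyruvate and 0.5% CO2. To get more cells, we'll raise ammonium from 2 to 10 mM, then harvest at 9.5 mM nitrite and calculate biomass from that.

**Best answer:** Not yet. You've multiplied the fuel and left its supporting ingredients alone. Whichever runs out first will cap production, making the organism look less capable than it is. Similarly, fly larvae flee certain bacteria on nutrient agar but stay put on plain agar, probably because underfed bacteria make no repellent.

Your weak point is pyruvate. These cells fix CO2, but use up pyruvate in scavenging their peroxide. Probably for that reason, division can stop around 6 mM nitrite while oxidation continues, so you could credit yourself with over half again as many cells as you have.

Supply at least one mole of pyruvate per two of ammonium, which here means 5 mM. Count cells late in the run, and base your harvest on those counts, because rising nitrite can conceal a plateau.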